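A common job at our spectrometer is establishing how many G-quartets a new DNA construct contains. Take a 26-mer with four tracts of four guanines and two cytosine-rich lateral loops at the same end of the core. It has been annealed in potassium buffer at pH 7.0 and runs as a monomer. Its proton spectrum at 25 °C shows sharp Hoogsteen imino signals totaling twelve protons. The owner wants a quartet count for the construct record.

The usual approach divides twelve by four, but that assumes every quartet is visible. Loop cytosines can pair on an outer quartet, and their protonation exchange near neutrality can broaden all four of its iminos away.

1. Titrate the already folded sample. Never reanneal between points, because that can change the conformer mixture.
2. Record at 25 °C near pH 4.5, 5.0, 5.8, 6.5, 7.2, 8.3 and 9.4. Points below 6 matter most, since they favor the protonated pair. Alkaline points only offer support, since solvent exchange also removes iminos.
3. Check that the aromatic fingerprint and conformer ratios persist. New peak sets suggest refolding, which prevents applying an acidic count to pH 7.
4. Where intensity is fullest, calculate quartets as A/(4a), with A one conformer's total Hoogsteen imino area and a its average resolved one-proton area. Areas capture overlapping protons.
5. Confirm each quartet through cyclic H1–H8 NOEs, because evidence for this effect is limited and your fold may really have three.

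Do not substitute cooling for titration. Loop motion can persist below freezing.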